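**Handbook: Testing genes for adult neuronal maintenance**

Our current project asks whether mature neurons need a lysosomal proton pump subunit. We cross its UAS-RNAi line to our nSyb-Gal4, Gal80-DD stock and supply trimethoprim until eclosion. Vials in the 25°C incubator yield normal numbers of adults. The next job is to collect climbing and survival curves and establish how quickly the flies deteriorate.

The 25°C incubator is the concern, because trimethoprim only partly silences Gal4 there, and flies can eclose in normal numbers yet be impaired.

1. Raise knockdown and control-RNAi crosses at 18°C on 1 mM trimethoprim (0.29 g/L), allowing three weeks. Cooling probably brings Gal4 within Gal80's capacity.
2. Shift fresh adults to plain food at 25°C to release the RNAi.
3. Compare day-1 climbing, since an immediate deficit suggests developmental damage.
4. Examine lysosomes in larval and day-1 neurons, since reporters can overlook leak.
5. Describe early knockdown as reduced, because some can persist.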